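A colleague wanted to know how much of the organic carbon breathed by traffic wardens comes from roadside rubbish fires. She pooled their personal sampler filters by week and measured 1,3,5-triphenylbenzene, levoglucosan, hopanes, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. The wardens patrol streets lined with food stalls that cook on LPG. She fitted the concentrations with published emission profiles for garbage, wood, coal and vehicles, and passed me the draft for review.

The usual approach is to fit the large sources and trust triphenylbenzene to fix the garbage share, but that tracer is only one uncertainty-weighted constraint in a chemical mass balance. PAHs and alkanes pull on the estimate too. Gas exhaust can be very rich in PAHs, and with no profile for the stalls, garbage may be scaled up to supply them. Omitting gas worth 1–2% of organic carbon can raise garbage by roughly half while R² and χ² hardly move.

I would ask for these revisions.

1. Put LPG in the base run despite its lack of a unique tracer, borrowing a natural gas profile if needed.
2. Calculate its share of each marker as its marker-to-carbon ratio times its fitted carbon, divided by the measured marker concentration.
3. Remove only gas, refit and compare all sources. Overpredicted triphenylbenzene suggests garbage is absorbing another source. A smaller unexplained remainder does not establish improvement.
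4. Report the base estimate with its sensitivity range.

The effect's size rests on limited ambient evidence and may differ for personal samples. She can reasonably drop gas if it explains little of every marker.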